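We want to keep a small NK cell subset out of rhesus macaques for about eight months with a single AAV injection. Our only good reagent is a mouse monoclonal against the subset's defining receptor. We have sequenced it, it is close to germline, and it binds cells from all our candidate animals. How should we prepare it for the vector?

Most people would first graft it onto primate frameworks or add immunosuppression, because vectored HIV antibodies are often rejected. Those antibodies are heavily mutated, however, and can greatly overstate your risk. Grafting may cost affinity, and immunosuppressants disturb lymphocytes.

Pilot your unchanged mouse variable domains on rhesus IgG1 with the half-life-extending LS substitutions. Use intramuscular AAV9 with three miR-142 target sites in the 3′ untranslated region, without immunosuppression. Depletion can last around nine months, although the evidence is thin. Reconsider if anti-drug antibodies rise while serum antibody collapses and targets return.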